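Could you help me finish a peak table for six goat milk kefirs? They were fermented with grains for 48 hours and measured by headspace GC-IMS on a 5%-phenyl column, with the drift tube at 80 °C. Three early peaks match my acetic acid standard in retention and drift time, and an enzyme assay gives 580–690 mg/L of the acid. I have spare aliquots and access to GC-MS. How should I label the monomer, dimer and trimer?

First establish that these peaks belong to the acid. IMS can miss acetic acid in fermented milk even at 700 mg/L, so your assay cannot identify them. On some setups, ethyl acetate imitates two acid peaks and diacetyl a third, and grain kefir can contain both. Other setups resolve them. The evidence is limited and mixed, so check yours.

1. Run acetic acid, ethyl acetate, diacetyl and ethanol separately and overlay the plots. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

2. Do the decisive test. Measure a similar goat milk ferment with little yeast activity and at least 690 mg/L of assayed acid, or spike your kefir with acid at matched pH. If the peaks fail to appear or grow, the acid is unlikely to explain them. If they respond, it may really contribute.

3. If the acid is unsupported, tentatively relabel only peaks that match your ethyl acetate or diacetyl standards. Note the overlaps and report the acid from the enzyme assay.

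4. Cross-check by GC-MS. A scan starting above m/z 47 avoids ethanol but loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

5. If peaks overlap and your hardware permits, measure 50 ppm acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, sometimes onto another acid peak, so cover the whole range and watch for a mixed dimer. Take the lowest temperature that separates them, perhaps near 120 °C, since heat adds noise and may not improve sensitivity. A polar column should also resolve coelution.

6. Rerun the standards at your working temperature and confirm separation in an ethanol-rich kefir, checking ethyl acetate separately.

Only then assign monomers, dimers and trimers.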